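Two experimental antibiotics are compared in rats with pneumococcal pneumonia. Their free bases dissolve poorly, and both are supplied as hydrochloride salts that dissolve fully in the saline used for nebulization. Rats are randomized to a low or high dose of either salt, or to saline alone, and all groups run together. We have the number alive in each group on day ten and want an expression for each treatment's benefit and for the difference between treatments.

Begin with what determines an animal's chance of surviving. For drug c at dose d, write

P(c,d) = B + T(c,d) + S + I(c,d).

B is survival with the aqueous vehicle alone, and T is the drug's benefit in that vehicle. S is the effect of any added cosolvent, and I is the change that the cosolvent makes to the drug's benefit.

A sham receives no drug, so its survival is B + S. Subtracting it gives

P(c,d) − P(sham) = T(c,d) + I(c,d).

Thus S cancels while I remains. This matters when soluble drugs are nebulized in DMSO to match an insoluble one. Because I can vary with dose, it can conceal a high-dose benefit or reverse a dose response. Isolating it requires giving a soluble drug in both vehicles, each with its own sham.

In this experiment, the salts dissolve directly in saline. The poor solubility of the free bases never led to the use of a cosolvent, so S and I are both zero. Ordinary subtraction of the one sham estimates T, and the calculation proceeds as usual.

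1. For each group, calculate p = x/n, where x rats survive out of n.
2. Estimate each benefit as p − p₀, where p₀ is the surviving fraction of the n₀ sham rats.
3. For independent animals, the variances add, so the standard error is √[p(1 − p)/n + p₀(1 − p₀)/n₀].
4. Form an approximate 95% interval as the benefit plus or minus 1.96 standard errors. Use a Newcombe interval when groups are small or survival is near zero or one.
5. Compare two treatments using (p₁ − p₀) − (p₂ − p₀) = p₁ − p₂, calculating the interval from those two treated groups.
6. Apply the same subtraction to the high and low doses of each drug to estimate its dose response.

The two antibiotics can be ranked directly, within the precision of those intervals.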